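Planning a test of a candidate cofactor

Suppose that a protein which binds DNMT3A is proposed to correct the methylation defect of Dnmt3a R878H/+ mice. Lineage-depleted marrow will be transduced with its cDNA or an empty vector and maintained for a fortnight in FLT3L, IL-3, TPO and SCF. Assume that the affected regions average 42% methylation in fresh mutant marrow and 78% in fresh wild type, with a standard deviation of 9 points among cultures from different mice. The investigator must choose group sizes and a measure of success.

The most consequential decision is where to expect the control to finish. Placing it at 42%, or lower to allow for cell division, overlooks the DNMT3A activity that survives the dominant-negative mutation. Such cells partly remethylate with vector alone, most likely because progenitors express abundant DNMT3A and cytokines keep it high. A design based on the fresh value will be underpowered and will exaggerate the candidate's effect.

1. Read the genotype. An upward shift is expected in R878H/+ and Dnmt3b-null cells, whereas Dnmt3a-null cells change little.

2. Define regions once, using fresh marrow, and score them in every culture. With mutant mean M and wild-type mean W, any sample's fractional correction is (sample − M)/(W − M).

3. Forecast the control as C = M + f(W − M). Here f is the fractional correction of an empty-vector pilot lasting the whole fortnight. Without a pilot, 0.25 to 0.5 is a working guess, which places C between 51% and 60%. Design for 60%.

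4. Size the groups on the remaining difference. The largest likely effect is W − C, or 18 points instead of 36. With a fixed endpoint and constant variance, replication rises by about 1/(1 − f)², which is fourfold here. A candidate closing only half the remainder would yield 9 points. The rule n ≈ 16 × (standard deviation/effect)² then calls for about 16 mice per group, for 80% power at two-sided 5% significance.

5. Report (treated − C)/(W − C), replacing the forecast with the observed, time-matched control.

6. Verify the interpretation. Wild-type DNMT3A should bring heterozygous cells close to W, while a true cofactor should fail in Dnmt3a-null cells. If null controls rise, examine coverage of the deleted exons for escape from deletion.

The drift has been observed with little replication in a single culture system, and its mechanism is inferred. Other media, culture periods, transplants and leukaemias each require their own measurement of f.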